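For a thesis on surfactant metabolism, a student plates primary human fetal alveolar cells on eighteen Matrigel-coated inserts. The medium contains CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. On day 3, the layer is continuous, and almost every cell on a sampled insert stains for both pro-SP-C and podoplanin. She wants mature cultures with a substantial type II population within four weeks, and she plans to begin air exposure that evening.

**1. The cultures are only three days old. Why does that matter?**

At this age they consist mainly of a type I-like sheet. Type II cells gather on it over the following days, more successfully under medium than in air, so lifting tonight would reduce her final yield. Widespread pro-SP-C offers no reassurance, since these immature cells express it regardless of type.

**2. What should she do with her four weeks?**

She should leave medium above and below the membrane through day 14, renewing it every two to three days. She should then feed the same medium from below only and harvest between days 21 and 28. The first phase builds type II numbers, to roughly a tenth of cells, and the second matures junctions and surfactant production.

**3. How can she verify this thinly tested timing?**

She can follow 100 × HTII-280+ cells / total nuclei, plus cells per area, in submerged samples on days 3, 7, 14, and 21, lifting at the plateau. Equally old inserts lifted early or never lifted will separate the effect of air from that of age.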